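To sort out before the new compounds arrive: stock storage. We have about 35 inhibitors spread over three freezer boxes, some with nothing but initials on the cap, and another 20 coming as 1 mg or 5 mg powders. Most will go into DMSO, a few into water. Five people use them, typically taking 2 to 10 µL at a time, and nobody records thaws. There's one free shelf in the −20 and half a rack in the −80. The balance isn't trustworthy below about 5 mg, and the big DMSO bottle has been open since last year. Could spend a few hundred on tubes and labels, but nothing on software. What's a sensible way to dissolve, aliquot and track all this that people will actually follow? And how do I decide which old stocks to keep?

I'd make 10 mM stocks in the supplier's vials and use small aliquots that get discarded, so nobody has to record thaws.

1. Buy small bottles of anhydrous DMSO, O-ring tubes and cryolabels. Retire the old bottle, which will have absorbed water.
2. Spin the powders down and dissolve without weighing. For 10 mM, add 100,000 × mg ÷ molecular weight in µL, using the batch's salt form. Check solubility and vial capacity first. Filter sterilize aqueous stocks.
3. Make ten 12 µL aliquots for the −20 and store the remainder in roughly 120 µL portions at −80, each enough for one refill. Keep aqueous aliquots at −80 too, and leave powders dry until needed.
4. Give each batch a number, written on the cap, with name, concentration and date on the side.
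5. Keep one shared spreadsheet of number, lot, solvent, date and location, with a box map on the door. Whoever takes the second last aliquot tells one named keeper.

Discard old stocks whose identity, concentration or date can't be established, or whose precipitate survives brief warming and sonication. Keep documented DMSO stocks under about a year old at −20, or two at −80. For anything older that is expensive or crucial, check by LC-MS or against a known cellular response. Give everyone a week to identify their mystery tubes first.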